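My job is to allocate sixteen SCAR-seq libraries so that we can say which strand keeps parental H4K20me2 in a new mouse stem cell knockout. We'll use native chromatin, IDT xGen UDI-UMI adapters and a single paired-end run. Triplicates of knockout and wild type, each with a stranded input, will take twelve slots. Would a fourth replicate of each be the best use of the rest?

We want a direction, and replication only buys precision. An error that turns every measurement around will repeat perfectly however many times I measure.

I have reason to expect one. For no established reason, these adapters are reported to read the strand complementary to the nascent one. The customary (F − R)/(F + R), from forward and reverse read 1 counts, would then exchange leading and lagging in four replicates as faithfully as in three.

I'll give the four slots to two MCM2-2A H4K20me2 samples and their inputs, prepared and analysed like the others. Everything gets scored as (R − F)/(R + F), provided the pipeline hasn't already swapped strands. The controls' known leading bias should read negative left of initiation zones and positive to the right. As the inversion is only reported, their profile will decide the final sign.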